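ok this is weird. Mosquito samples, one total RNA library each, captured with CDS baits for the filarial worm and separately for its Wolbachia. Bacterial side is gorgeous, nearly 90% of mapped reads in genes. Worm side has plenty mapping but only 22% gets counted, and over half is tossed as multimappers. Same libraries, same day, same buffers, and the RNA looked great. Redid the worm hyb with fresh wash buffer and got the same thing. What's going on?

My bet is worm rRNA. It dominates total RNA, so plenty can survive capture, then multimaps across repeated rDNA copies. Bacterial capture can be clean from the very same library, so your Wolbachia result doesn't rule this out.

Carryover varies between labs, so check first. Map the worm multimappers against worm and mosquito rDNA, then search your baits against the same sequences, since rRNA fragments sometimes get annotated as CDS. Remove any matching baits, though that alone may not cure it. For the repeat, poly(A) select an RNA aliquot for the worm, which may roughly double the counted share. Keep the total RNA library for Wolbachia, whose messages would be lost. If RNA is scarce, sequence deeper or use depletion with probes covering both worm and mosquito.

If the reads instead hit coding genes, look for duplicate haplotigs or alignment to multiple isoforms, and recount with Salmon at gene level.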